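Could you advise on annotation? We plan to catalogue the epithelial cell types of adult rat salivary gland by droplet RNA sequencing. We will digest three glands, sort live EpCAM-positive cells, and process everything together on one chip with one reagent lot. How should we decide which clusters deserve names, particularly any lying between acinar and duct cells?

Batch effects are the usual fear, but your samples share one run. I would look instead at the assumption that each thing you detect is a single thing. Close neighbours that a method fails to separate become one entry with blended properties. Neuroscientists meet a statistical version when they undercount the variables that neurons encode, probably in part because similar response clusters merge.

Your merging would be physical. Acini join directly onto ducts, so an undigested pair could masquerade as a transitional cell.

In mammary and pancreatic epithelium, doublet estimates can reach about 30%, probably because neighbours stay attached. Sorting doesn't guarantee their removal, and the loading-based rate omits them. For your gland this is a suspicion, so test it before naming anything. Cluster each gland separately, score cell cycle and keep dividing cells. Mix the mean normalized acinar and duct profiles equally. A doublet cluster should correlate with that mixture at 0.99 or more, and less well with each parent. Remove it only if it also has more UMIs and genes than both, no distinguishing markers, and an excess of DoubletFinder calls.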